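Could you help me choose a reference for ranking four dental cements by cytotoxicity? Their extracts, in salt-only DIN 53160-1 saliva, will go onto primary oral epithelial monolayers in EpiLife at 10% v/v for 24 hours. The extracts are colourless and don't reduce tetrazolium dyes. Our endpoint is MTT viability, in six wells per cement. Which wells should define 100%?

Most people would ask about interference with the dye, but colourless, non-reducing extracts dispose of that.

The natural reference is blank vehicle, which is an exposure in its own right, and a reference that shares the treatment's effect makes that effect look smaller. Yeast researchers see this when high doses of D-serine, the mirror-image control for L-serine, also prolong survival, for reasons unknown.

For that to spoil your experiment, saliva would have to shift the quantity you measure. It can certainly shift IL-8: at 5–20%, even the salt-only recipe can raise it up to some 15-fold in these cells. But your endpoint is MTT, which stays near 100% with this recipe, medium, concentration and exposure time. The blank has no appreciable toxicity to conceal a cement's.

Define 100% with wells given 10% blank saliva, express each extract against them, and rank the cements by viability as usual.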